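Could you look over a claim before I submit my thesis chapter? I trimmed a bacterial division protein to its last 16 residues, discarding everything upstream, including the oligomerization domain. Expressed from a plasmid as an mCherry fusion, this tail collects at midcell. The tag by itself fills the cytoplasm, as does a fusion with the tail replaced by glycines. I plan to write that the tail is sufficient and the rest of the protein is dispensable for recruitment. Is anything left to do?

Yes, you need to learn whether the tail works unpaired. Despite its monomeric label, mCherry may hold two tails together, doing the job of the domain you discarded. Your controls establish only that the tail is necessary.

The key experiment uses three superfolder GFP fusions with identical linkers and orientation. Make one strictly monomeric, with arginine at position 206. Make the others dimerize, using alanine at 206 in one and N149Y in the other. Include each tag alone, plus the whole protein with the monomeric tag.

Blot to confirm intact fusions at comparable levels, since higher expression favors pairing. Then score the fraction of fluorescent cells with midcell signal in three cultures, about 100 cells apiece.

Recruitment of the monomeric fusion means the tail needs no added dimerizer. If it fails while both dimerizing fusions succeed and free tags stay diffuse, write "sufficient when dimerized" and check for rescue with a leucine zipper. Recruitment with mCherry alone is an unexplained tag effect.

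Nobody knows how often mCherry misleads, but your present images leave the question open.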